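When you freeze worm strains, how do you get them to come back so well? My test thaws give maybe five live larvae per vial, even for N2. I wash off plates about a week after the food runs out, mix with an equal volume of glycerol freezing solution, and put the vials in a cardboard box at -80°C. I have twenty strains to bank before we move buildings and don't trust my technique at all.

The biggest improvement will come from freezing freshly starved plates. The best survivors are L1s and L2s that have only just run out of food, and after a week you have mostly depleted larvae and dauers, which do poorly in standard glycerol solution. Your cardboard box probably also cools them too quickly.

Here is what I'd do for each strain:

- Grow two or three 90 mm plates, or five or six 60 mm plates, and harvest within about a day of the food clearing. You want masses of tiny larvae with a few unhatched eggs remaining.
- Wash them off in M9 or S buffer, chill on ice for about 15 minutes to settle them, and reduce to about 3 mL. Spin gently if larvae are still suspended.
- Mix thoroughly with an equal volume of freezing solution containing 30% glycerol, giving 15% final. Fill six cryovials with 1 mL each, remixing as you go because worms sink.
- Put the vials at -80°C in a closed polystyrene box or a cell-freezing container, aiming for roughly 1°C per minute. Move them to your storage box the next day.
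- After a few days, thaw one vial in your hand until just melted and tip everything, including the sediment, beside the lawn on a seeded plate. Expect dozens to hundreds of crawlers within a day or two.

Try N2 first while the other strains grow. If recovery is still poor, remake the freezing solution and compare it with a colleague's. For strains that remain difficult, or plates that have already starved too long, trehalose and DMSO freezing medium is more forgiving about stage.

Freeze each strain when its plates are ready, since slow growers will lag, and keep a live plate until its test thaw produces offspring. For the move, carry the vials buried in dry ice, split them between two freezers, and take Parafilm-sealed starved plates separately. Those keep for a couple of months at 15°C as insurance.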